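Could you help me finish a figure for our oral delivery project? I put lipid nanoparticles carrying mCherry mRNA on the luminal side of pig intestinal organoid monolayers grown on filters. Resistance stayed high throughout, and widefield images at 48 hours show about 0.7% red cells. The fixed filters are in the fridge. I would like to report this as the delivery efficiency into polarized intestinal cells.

Reporting 0.7% could credit the epithelium with expression in unpolarized cells lying on it, which high resistance cannot exclude. Focusing on the highest cells worsens that error.

Stain nuclei, ZO-1 and cell borders, then examine each red cell in confocal XZ and YZ slices. Divide positives sharing the junctional belt by all cells integrated in the sheet. List positives above the belt separately.

Your particles may truly enter apically, with recipients expelled afterward. Before discounting the upper group, compare overlying cell numbers on undosed filters, image earlier, and search luminal washes for red cells.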